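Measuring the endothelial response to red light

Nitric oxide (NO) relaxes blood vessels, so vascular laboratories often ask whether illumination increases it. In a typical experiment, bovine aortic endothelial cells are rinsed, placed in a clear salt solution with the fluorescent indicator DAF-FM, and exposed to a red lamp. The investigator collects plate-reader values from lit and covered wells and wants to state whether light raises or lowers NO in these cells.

The sign of a light-induced NO signal can depend on what the cells are given to respire. Pyruvate favors a rise of around 15%, absence of substrate can abolish the response, and succinate can turn it into a fall of around 20%. A comparison in one arbitrary solution therefore describes only that solution. Pyruvate supplies NADH to complex I and succinate feeds complex II, although this explanation for the difference is unproven.

The default exposure solution is Dulbecco's phosphate-buffered saline containing 8 mM sodium pyruvate and 5 µM DAF-FM diacetate, held at 37°C. Run it beside substrate-free saline and any other fuel of interest, giving each its own covered wells on the same plate. Follow fluorescence from the end of exposure for several hours. For every solution and time, report the raw values and 100 × (lit − covered)/covered. Verify specificity with an NO scavenger and illuminated cell-free dye.

Support for this pattern is confined to one retinal cell line, wavelength and indicator. The side-by-side plate shows whether endothelium shares it.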